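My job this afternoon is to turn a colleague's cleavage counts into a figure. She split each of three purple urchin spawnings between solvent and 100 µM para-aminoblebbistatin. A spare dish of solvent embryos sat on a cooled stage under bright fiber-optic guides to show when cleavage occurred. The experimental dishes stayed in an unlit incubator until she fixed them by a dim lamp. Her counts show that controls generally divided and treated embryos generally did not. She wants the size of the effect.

Can I take these counts at face value? With this compound, that depends on which embryos were illuminated while alive. Roughly 5–7 minutes under very bright white light can let arrested embryos constrict and even divide without the drug being removed. Counts made after such exposure would make the inhibitor look too weak.

Here the only dish under the guides was the spare, which contained no inhibitor and contributed no counts. The treated embryos went from darkness to fixative in low light. Nothing in that handling would release them, so the ordinary analysis applies.

For each dish, I will divide the number of fully cleaved embryos by the number scored. Within each spawning, I will subtract the treated fraction from the control fraction, then report the mean difference and its range. The figure will show the paired values joined by lines, with spawnings as the replicates. If she recorded incomplete furrows, I will show those separately. I will describe the difference as inhibition of cytokinesis and send her the figure.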